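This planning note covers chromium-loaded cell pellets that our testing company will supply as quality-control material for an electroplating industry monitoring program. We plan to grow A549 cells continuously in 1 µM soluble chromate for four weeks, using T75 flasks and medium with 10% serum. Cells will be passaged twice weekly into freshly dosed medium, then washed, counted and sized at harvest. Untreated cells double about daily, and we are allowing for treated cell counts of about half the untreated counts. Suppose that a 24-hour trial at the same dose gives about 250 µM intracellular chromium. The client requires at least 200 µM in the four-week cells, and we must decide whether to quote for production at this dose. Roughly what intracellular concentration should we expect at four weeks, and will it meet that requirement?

The obvious expectation is at least 250 µM, because chromate enters through sulfate transporters and is trapped as chromium(III). Division dilutes that pool, so it plateaus. With constant uptake and daily doubling, the first day reaches half the plateau, giving 250/0.5 = 500 µM. Slower growth would raise this.

Total supply is unlikely to prevent that. An assumed 15 mL of medium contains 15 mL × 1 µM = 15 nmol. Five million cells of 2 pL occupy 10 µL and need only 10 µL × 200 µM = 2 nmol.

However, chromium acquired early is diluted away, so the final content reflects uptake during the last few days. The trial measures previously unexposed cells in fresh medium. Production cells will be harvested from older medium, in which some chromate may have been reduced, after four weeks of growth-limiting exposure.

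That exposure favors cells that admit less chromate, an established route to resistance. If counts halve at each passage, a fully resistant subpopulation gains up to 2⁸ = 256-fold over eight passages, and transporter downregulation could act sooner. Resistance through better damage tolerance would preserve loading, but nothing stated ensures that outcome.

The margin is limited. Retaining 200/500 = 40% of the initial uptake would only just meet the specification. If loading has already leveled off at 24 hours, the cells must retain 200/250 = 80%.

The planning estimate is therefore roughly 150 µM, probably missing the requirement. This is a low-confidence judgment, uncertain by about threefold either way, because adaptation is an inferred risk. Production should not be quoted at this dose until one four-week pilot, harvested on the intended schedule, shows at least 200 µM.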